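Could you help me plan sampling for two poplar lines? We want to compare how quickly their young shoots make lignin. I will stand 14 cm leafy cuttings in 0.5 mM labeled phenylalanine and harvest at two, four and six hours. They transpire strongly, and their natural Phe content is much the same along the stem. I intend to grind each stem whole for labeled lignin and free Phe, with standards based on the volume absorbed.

Grinding whole stems and calibrating from uptake assumes that label spreads evenly, which neither strong transpiration nor uniform natural Phe shows. In Arabidopsis, free label drops roughly 20–30-fold beyond the first 2 cm, probably because the lignifying base captures it. Feeding also seems to raise consumption, so even subtracting an unfed lignification rate leaves a large overestimate. Poplar needs its own check.

1. Begin with rinsed, consecutive 2 cm segments from both lines, measuring labeled and unlabeled Phe. Assay the leaves separately.
2. Set upper-stem standards around one-twentieth of the basal labeled value, with about twentyfold room either way, and revise them from the pilot.
3. If the drop is there, compare the lines using the basal 2 cm, pooling about ten pieces per replicate.
4. Fit labeled lignin monomers against time, and multiply the slope by each line's ratio of total lignin to released monomers.
5. Track pool sizes and labeled fractions, and try a lower dose before treating either rate as that of an unfed shoot.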